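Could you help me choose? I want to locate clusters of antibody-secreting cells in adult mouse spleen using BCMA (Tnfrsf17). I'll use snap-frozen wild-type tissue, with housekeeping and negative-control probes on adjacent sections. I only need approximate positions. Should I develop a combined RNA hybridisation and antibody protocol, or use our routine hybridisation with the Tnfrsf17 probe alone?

RNA degradation is the usual fear, but rapid freezing and your housekeeping control cover it.

Relying on a lone marker can mislead when the method also captures cells from stages where it was never validated. Constitutive BCMA-Cre is such a case: it labels the whole mouse, probably by recording brief transcription in 4- to 8-cell embryos. That is why Cre drivers need a stage-by-stage expression check through early post-implantation, however clean they look in adults.

For that problem to arise, though, something must convert past transcription into a heritable mark. Your wild-type mice have no such recorder. The probe sees only RNA present at freezing, when the gene is restricted to antibody-secreting cells. Use your routine hybridisation.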